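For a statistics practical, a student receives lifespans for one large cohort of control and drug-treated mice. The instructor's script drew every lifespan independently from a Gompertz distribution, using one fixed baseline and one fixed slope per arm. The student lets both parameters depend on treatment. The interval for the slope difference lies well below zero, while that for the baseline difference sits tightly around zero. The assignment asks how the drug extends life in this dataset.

**1. When is one cohort insufficient for classifying a treatment?**

It is insufficient with real animals, where population makeup and husbandry may shift death timing and redistribute the benefit between slope and baseline. Within-cohort intervals miss that variation.

**2. Does that concern apply here?**

No. The script draws from exactly the fitted model with fixed parameters. Reruns differ only through sampling error, which the intervals already cover.

**3. What should the student conclude?**

She should read the fit as usual. The drug slows demographic aging, with little or no baseline change. She can report both doubling times, ln(2)/b, with intervals.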